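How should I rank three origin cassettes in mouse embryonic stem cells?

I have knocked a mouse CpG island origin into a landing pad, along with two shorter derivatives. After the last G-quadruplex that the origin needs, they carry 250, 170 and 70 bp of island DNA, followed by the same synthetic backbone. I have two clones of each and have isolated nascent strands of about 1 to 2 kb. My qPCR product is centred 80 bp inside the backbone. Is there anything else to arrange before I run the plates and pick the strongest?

Yes, order two more primer pairs. Your present product lies 330, 250 and 150 bp from the G-quadruplex (G4) in the three cassettes. Long nascent strands still produce a peaked signal, and moving less than 200 bp can change the reading about twofold. The shortest cassette could win just because you measured it closest to the motif.

1. Set zero at the 3′ end of the last required G4, and count downstream on the G-rich strand.
2. Pick one distance, D, at which every cassette permits a product absent from the native mouse locus. Here, 330 bp is convenient, although it is not a known optimum.
3. Centre each product D − L bp into the backbone, where L is the island DNA remaining after the G4. Your positions are 80, 160 and 260 bp. Match the distances within about 20 bp, always using midpoints. This step matters most.
4. Calibrate each pair on genomic DNA from the corresponding line, so that primer efficiency does not masquerade as activity.
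5. Divide by the calibrated signal of a strong endogenous origin in the same preparation, accounting for copy number. Include a background site about 5 kb away.
6. Run all three pairs on all six clones, and graph enrichment against distance from the G4. Curves that coincide suggest equal strength. A gap that persists over several matched distances supports a real difference, so add pairs if you need more overlap.

This assumes that initiation stays anchored to the motifs. If a curve moves or spreads out, do not rank from one product, because diffuse initiation can look weak locally. Replication timing offers a second check, though promoter changes can affect timing while largely sparing nascent strand signal.

Support for the twofold estimate is limited, and your mouse origin may differ. Your own curves will show how much position matters, so do not apply a fixed correction.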